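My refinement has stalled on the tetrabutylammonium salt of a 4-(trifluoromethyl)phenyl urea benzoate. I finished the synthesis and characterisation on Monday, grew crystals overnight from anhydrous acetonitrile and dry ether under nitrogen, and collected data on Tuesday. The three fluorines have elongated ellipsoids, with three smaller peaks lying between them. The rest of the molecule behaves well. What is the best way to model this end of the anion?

Refine it as a CF₃ group disordered over two rotational orientations. The group's identity becomes a concern when a basic salt like yours spends weeks in wet solvent, where CF₃ para to NH can hydrolyse to COOH. Your freshly characterised material crystallised overnight under dry conditions, so it had no such exposure.

Assign the three smaller peaks to a second set of fluorines on the same carbon. Put the sets in separate disorder parts and refine their occupancies with the sum fixed at one. Apply similarity restraints to the C–F distances, which should settle near 1.33 Å, and to the F···F distances within each set, giving angles near 106°.

Begin isotropically, then move to anisotropic refinement with moderate displacement restraints if the data support it. Finish by checking that the difference map is flat and the ellipsoids are plausible. Give the occupancies and restraints in your CIF, and retain the synthetic formula.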